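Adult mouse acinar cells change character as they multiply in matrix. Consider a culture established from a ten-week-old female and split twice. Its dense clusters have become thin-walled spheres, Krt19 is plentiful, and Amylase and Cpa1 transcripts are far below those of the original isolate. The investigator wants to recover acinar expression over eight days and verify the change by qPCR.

Give dexamethasone and picropodophyllin together for the first four days only. Supply them at 10 µM and 0.2 µM, respectively, on days 0 and 2. Exchange the entire medium for plain base on days 4 and 6, then harvest on day 8.

The base is Advanced DMEM/F12 containing B-27, HEPES, GlutaMAX, 1 mM nicotinamide, 1 mM N-acetylcysteine, 5 µM DAPT, 4 µM CHIR-99021, 0.25 µM CP-673451, and 2 µM each of DMH1, IDE1, JNK-IN-8 and tofacitinib. It contains no EGF.

Withdrawal matters because the signals that begin redifferentiation later obstruct it, for reasons still unknown. Sustained dosing is deceptive: it lowers Krt19 and Mki67 while sacrificing much of the late enzyme induction. Maturation must therefore be judged from Amylase and Cpa1, measured on days 0, 4 and 8 against base-only and continuously dosed controls.

Restoration is incomplete even on this schedule. The supporting evidence is narrow and the best duration is unsettled, so confirm the advantage in independent isolations.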